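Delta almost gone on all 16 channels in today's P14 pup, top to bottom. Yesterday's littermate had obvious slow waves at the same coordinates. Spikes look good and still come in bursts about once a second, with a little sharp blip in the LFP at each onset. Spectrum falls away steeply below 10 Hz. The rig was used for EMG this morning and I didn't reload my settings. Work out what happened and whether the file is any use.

The high-pass filter was almost certainly left at the EMG setting, probably around 10 Hz. Bursts once a second mean the cortex was still cycling through up and down states. The filter removed the slow component on every channel and left the fast edge of each onset as that blip.

To confirm it, compare the filter settings in today's header with yesterday's, or look at the amplifier before anyone changes it. You can also apply the suspected filter to yesterday's data, which should reproduce the blips and the spectrum. Check the gain, low-pass and notch too.

The file is good for spike sorting, firing rates and burst timing, so you can still measure the slow rhythm from multiunit activity. LFP well above the cutoff is usable if the other settings match. Leave it out of delta power, slow-wave shape and slow CSD analyses.

If the filter only affected the display or an exported copy, the raw data will still contain everything. If it was applied before saving, inverting a known first-order filter may recover a rough waveform, but with a steeper one you'll mostly amplify noise. I wouldn't pool either with the other pups.

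If the pup is still on the rig, reload your settings, check that the high-pass is about 0.1 Hz, and record another ten minutes now.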